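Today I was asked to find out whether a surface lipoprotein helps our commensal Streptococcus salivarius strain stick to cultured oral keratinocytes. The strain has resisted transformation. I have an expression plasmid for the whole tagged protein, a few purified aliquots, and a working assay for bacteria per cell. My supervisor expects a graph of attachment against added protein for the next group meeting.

I should compete with a version proven to bind keratinocytes and ignore streptococci, keeping the whole protein in neighboring wells. The whole molecule might catch both surfaces and haul in many times more bacteria than it displaces, making a true adhesin look like a failure.

So cytometry on each partner comes first. If both stain, I will clone just the ligand-binding domain and recheck that only keratinocytes stain. My graph will show both versions relative to an unrelated protein. A falling domain curve beside a rising whole-protein curve would point to tethering and support involvement in attachment.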